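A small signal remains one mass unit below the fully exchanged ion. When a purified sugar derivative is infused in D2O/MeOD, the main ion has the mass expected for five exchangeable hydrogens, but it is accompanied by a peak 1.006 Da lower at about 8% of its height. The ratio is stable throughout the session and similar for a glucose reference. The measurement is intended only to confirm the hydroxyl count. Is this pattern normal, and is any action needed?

Yes, this is normal, and no action is needed. The 1.006 Da spacing is the difference between deuterium and hydrogen, so the small peak represents molecules carrying four deuteriums and one hydrogen. Some hydrogen always comes from the solvents, the sample and moisture in the source.

With five sites, an 8% peak corresponds to about 1.6% hydrogen per site, or roughly 98.4% deuteration, which is good for an infusion. The stable ratio and the similar result for glucose, which also has five exchangeable hydrogens, show that this is simply the background level of your setup.

To report the result:

1. Take the count from the fully exchanged ion, whose shift should be 5.031 Da for a sodium adduct, or 6.038 Da when comparing [M+D]+ with [M+H]+.
2. Record five exchangeable hydrogens, which means five hydroxyls provided the derivative has no other labile groups, such as NH or COOH.
3. Note the 8% residual peak and the glucose control as evidence of exchange efficiency.

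For future samples, expect this peak to grow with the number of sites, to about 16% for ten. Keep the solvents tightly capped, and replace them if the glucose ratio starts climbing.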